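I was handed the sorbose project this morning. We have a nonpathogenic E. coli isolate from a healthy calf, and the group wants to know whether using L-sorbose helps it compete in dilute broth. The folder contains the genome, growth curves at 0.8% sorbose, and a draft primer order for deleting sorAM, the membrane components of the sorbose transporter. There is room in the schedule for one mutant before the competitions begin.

What I need is a strain that gets nothing from sorbose, and removing sorAM doesn't guarantee that. Phosphotransferase systems share substrates, so another could supply the enzymes I had left intact. I might see a draw and wrongly call the pathway worthless.

I'll map the pathway and search the genome for a stand-in at each step. SorD has a counterpart in sorbitol metabolism, which makes it risky. SorE, the sorbose-1-phosphate reductase, acts first after uptake. Unless the search finds a substitute, I'm changing the order to an in-frame sorE deletion. The support for this choice is narrow and the alternative uptake route is inferred, so my isolate needs its own checks.

First, I'll wash the cells and give them sorbose as their only carbon, with the parent and no-carbon tubes alongside. I'll wait 72 hours, because slow growth could stay invisible for two days.

Second, I need to know whether sorbose hurts the mutant. It will still import the sugar and may accumulate the phosphate, which would flatter the parent. I'll run replicate broth curves for both strains and compute R as the area with sorbose over the area without. A mutant R near one is what I want. If it exceeds one by more than the scatter, especially with acidified medium, I'll suspect leftover use. If it is clearly below one, the mutant is inhibited.

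Third, if I see inhibition, I'll step down from 0.8%, looking for a level where the parent still gains and the mutant is unharmed.

Fourth, I'll confirm that glucose growth is normal and that supplying sorE restores sorbose growth.

Last come the competitions, with and without sorbose, making sure the broth provides carbon the mutant can use. My index is the final mutant-to-parent ratio over the starting ratio, and it should be about one without sorbose. If I can't remove the inhibition, I'll write up the effect as a mixture of lost nutrition and sorbose sensitivity.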